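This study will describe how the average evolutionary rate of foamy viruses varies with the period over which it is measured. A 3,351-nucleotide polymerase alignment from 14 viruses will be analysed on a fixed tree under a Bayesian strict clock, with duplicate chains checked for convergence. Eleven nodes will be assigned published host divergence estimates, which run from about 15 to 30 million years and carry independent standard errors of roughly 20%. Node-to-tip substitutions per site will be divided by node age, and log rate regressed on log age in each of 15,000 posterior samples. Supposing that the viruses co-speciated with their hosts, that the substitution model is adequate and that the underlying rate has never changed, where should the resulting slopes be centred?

With a constant rate and exactly known ages, distance would be proportional to age and the slope would be zero. The difficulty is that your estimated age appears on both axes, because log rate is log distance minus log age. A node dated too old moves right and down, while one dated too young moves left and up. Independent dating errors therefore create a negative slope instead of averaging away.

The expected slope is approximately minus the error variance in log age divided by the total variance of the log ages used. A 20% standard error gives an error variance of about 0.04. That would hardly matter across several orders of magnitude, but your ages span only a factor of two. Eleven values spread fairly evenly from 15 to 30 million years have a log variance of roughly 0.05, giving a slope near −0.8. Even if the true ages covered that whole range, with the errors adding further spread, the slope would be about −0.45.

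Uncertainty in the viral distances matters much less, since 3,351 sites should estimate them reasonably well and their errors mainly add scatter. The strict clock does not force a zero slope, because the host dates are applied afterwards. Nor will 15,000 converged samples remove the bias, since they all reuse the same misestimated ages. Redrawing ages around the published values would add further shared error.

You should expect the slopes to be centred well below zero, roughly −0.5 to −0.9 and nearer −0.8 on the figures given, with the exact centre depending on the spacing of the dates and their actual errors. This would look like a rate declining with timescale although it never changed. Compare your slope with constant-rate simulations that include the dating errors, or fit distance against age with the true ages treated as unknowns. Adding much younger or older calibrations would help most.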